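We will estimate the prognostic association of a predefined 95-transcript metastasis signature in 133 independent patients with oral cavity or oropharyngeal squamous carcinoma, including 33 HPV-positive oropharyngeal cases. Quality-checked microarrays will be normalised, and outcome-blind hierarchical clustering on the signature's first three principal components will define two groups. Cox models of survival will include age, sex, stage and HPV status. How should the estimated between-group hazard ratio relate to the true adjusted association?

The signature was fixed in advance, the patients are independent, and the groups are formed without seeing outcomes, so there is no opportunity to select a split that flatters the hazard ratio.

HPV-positive oropharyngeal tumours have distinctive expression and better survival, and they may well gather in one cluster. That could distort a crude comparison, but our model includes HPV status, so the group effect is estimated among patients of the same status. For HPV still to create an appreciable difference, it would have to be substantially misclassified, which we have no reason to expect. If the clusters coincided almost exactly with HPV status, the effects would be hard to separate, but this would be visible in a cross-tabulation and a very wide interval. Partial overlap mainly costs precision.

Precision will depend on the number of deaths. With, say, 50 deaths and similarly sized groups, the 95% interval would extend roughly 1.8-fold either way. The estimated hazard ratio should therefore approximate the true adjusted association, within sampling error and without material systematic inflation.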